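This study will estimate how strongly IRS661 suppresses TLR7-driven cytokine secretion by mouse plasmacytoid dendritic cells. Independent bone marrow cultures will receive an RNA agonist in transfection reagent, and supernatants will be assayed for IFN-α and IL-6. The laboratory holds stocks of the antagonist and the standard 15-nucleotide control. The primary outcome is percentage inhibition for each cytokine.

A quick comparison against the stocked control could overstate IL-6 inhibition. At 1 µM, that oligo can induce both cytokines unaided and amplify agonist-driven IL-6, yet appear inert on agonist-driven IFN-α. Because the evidence is limited, and replacements are not guaranteed to be inert, we will qualify our control directly.

**Controls.** We will screen two fully phosphorothioated 20-mer scrambles of IRS661, each free of the 5′ inhibitory motif, CpGs and guanine runs. All oligos will be used at 1 µM.

**Layout.** Vehicle, each scramble and IRS661 will be tested with medium, reagent alone and complexed agonist. Both cytokines will be measured throughout.

**Acceptance.** A scramble must leave agonist-free wells at baseline. Its stimulated ratio to vehicle must be near one across cultures, with uncertainty well below the effect sought. Stimulatory candidates will be replaced, and inhibitory ones titrated down alongside IRS661.

**Estimation.** After subtracting the unstimulated vehicle baseline, we will calculate 1 − (IRS661 response / vehicle response), then repeat against the scramble. Disagreement will be treated as interference by the control.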